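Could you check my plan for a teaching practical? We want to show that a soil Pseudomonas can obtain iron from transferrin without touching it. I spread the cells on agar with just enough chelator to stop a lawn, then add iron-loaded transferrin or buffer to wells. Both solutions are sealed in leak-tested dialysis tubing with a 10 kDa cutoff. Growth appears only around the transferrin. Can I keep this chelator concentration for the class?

Yes, keep it. Barely suppressing the lawn causes trouble when growth is taken as evidence of a surface transferrin receptor, because iron can also reach cells by other routes. That claim requires raising the chelator until a receptor-null mutant fails. Your tubing keeps the protein away from the cells, so there is no receptor contribution to misjudge, and iron arriving by diffusion is exactly what you want to demonstrate. Run replicate plates, keep the buffer wells, and score growth around the transferrin as feeding without contact.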